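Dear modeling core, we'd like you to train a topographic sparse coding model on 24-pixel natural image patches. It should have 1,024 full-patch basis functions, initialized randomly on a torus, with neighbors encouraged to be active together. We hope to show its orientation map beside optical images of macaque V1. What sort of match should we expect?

Your design specifies who is next to whom, but leaves open which part of the scene each unit serves. Under that freedom, unrelated clusters can pile onto one spot, so a tidy layout may conceal a thoroughly mixed representation.

Your torus will probably show domains. Yet in the closely related topographic ICA, these dissolve when units are located in the image. We suspect the same here, in which case your figure would exaggerate the match.

Since the torus is comparable to cortex only if smoothly retinotopic, we'll make the main panel in visual space, showing well-fitted units at their Gabor centers, unsmoothed. We'll test spatial unevenness within four, five and six orientation classes against 10,000 uniform random placements, and against shuffled orientations. Be prepared for salt-and-pepper, and claim a match only if domains survive those tests.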